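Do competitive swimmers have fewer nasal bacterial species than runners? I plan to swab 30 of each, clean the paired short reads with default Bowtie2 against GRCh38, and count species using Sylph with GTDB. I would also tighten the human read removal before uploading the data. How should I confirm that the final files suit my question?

Most people would check simulated viral losses or Bray-Curtis dissimilarity. Both look reassuring even though strict refiltering of such nasal data cuts species counts by about two-thirds.

For the upload, use Bowtie2 `--very-sensitive-local` against T2T-CHM13 with mates unpaired, deleting both if either aligns. Apply it first to 5 to 10 of your default-cleaned samples, run Sylph the same way on both versions, and compare the counts directly. Neither is automatically the true count. Test swimmers against runners only under identical filtering, and publish the settings and reference with the numbers.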